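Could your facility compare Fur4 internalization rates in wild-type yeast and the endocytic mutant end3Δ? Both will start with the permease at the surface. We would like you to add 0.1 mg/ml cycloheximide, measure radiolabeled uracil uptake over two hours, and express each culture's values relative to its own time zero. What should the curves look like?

Unequal Fur4 expression between strains often worries people, but normalizing each culture to its starting uptake allows for that.

A translation inhibitor in a trafficking assay also gives us pause, because a drug can suppress the very movement under study. Cycloheximide does this to Fur4 recycling: in vps37Δ cells, it keeps internalized permease from reappearing at the surface. To mislead you, however, it would have to remove something you want to measure. You want the inward rate, starting from the surface. Cycloheximide triggers that step, and suppressing return traffic only makes the loss of uptake easier to interpret.

We will therefore run the chase as requested, plot the percentage of initial uptake on a log scale against time, and compare slopes. Expect a steady fall in wild type and a much shallower line in end3Δ, which you can read as slower internalization.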